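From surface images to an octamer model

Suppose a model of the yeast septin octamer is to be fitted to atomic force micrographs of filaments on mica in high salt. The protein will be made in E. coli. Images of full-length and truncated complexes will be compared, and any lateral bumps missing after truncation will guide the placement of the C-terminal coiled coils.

A truncation removes a domain along with its cargo, so this fit risks building protein into something else. In one such complex, and possibly others, deletion-sensitive dots line the filament and are likely bacterial lipid. First extract equal amounts of dotted and bare constructs with chloroform and methanol. Compare them by thin-layer chromatography against a buffer blank and phospholipid and detergent standards. Also extract a sample spiked with no more lipid than the dots would hold. Fit coiled coils to the bumps if the spike shows and both constructs are clean, and otherwise model only the backbone.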